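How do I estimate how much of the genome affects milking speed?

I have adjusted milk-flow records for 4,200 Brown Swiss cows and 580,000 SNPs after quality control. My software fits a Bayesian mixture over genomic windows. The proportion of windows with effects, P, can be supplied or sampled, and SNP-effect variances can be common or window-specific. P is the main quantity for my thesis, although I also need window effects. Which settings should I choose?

Best answer: Sample P on a thinned panel with a common variance, then supply that value for the full panel.

Sampling it with all your SNPs is risky under either setting. A common variance can pull in nearly every window, probably because each has enough markers to fit noise, and matching chains won't exclude that. Window-specific variances leave P near wherever you started it, even after thinning, because shrinking a window's variance does the same job as dropping it.

1. Make W windows of about 1 Mb and select about 50,000 evenly spaced SNPs. The proportion containing causal loci doesn't depend on marker density.
2. In included windows, set each SNP's inclusion probability to min(1, k/m), where m is the window's SNP count and k = 10.
3. Choose the common variance, with prior mean Va/(H × P₀ × W × k). Here Va is additive genetic variance, H is mean heterozygosity and P₀ is the initial P.
4. Launch chains from 0.04 and 0.4. Every iteration should sample P from Beta(1 + w, 1 + W − w), where w counts included windows.
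5. Don't trust estimates that track their starts or approach one. Thinned panels can still inflate P when records are few, so also simulate traits with known P on your cows' genotypes. If you can't recover it, thin further or present a range of assumed values.
6. Fix P at the pilot's posterior mean and fit all 580,000 SNPs in the same windows, with k = 2 and a recalculated variance prior. Window-specific variances are fine now.
7. Rerun at both of the pilot's credible limits. If you narrow the windows, keep P × W roughly constant.

Mention in your thesis that support is limited to simulations of the two stages separately. Recovery is untested for rare variants, major genes and real traits. Prediction tolerates errors in P fairly well, but your biological conclusion depends directly on it.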